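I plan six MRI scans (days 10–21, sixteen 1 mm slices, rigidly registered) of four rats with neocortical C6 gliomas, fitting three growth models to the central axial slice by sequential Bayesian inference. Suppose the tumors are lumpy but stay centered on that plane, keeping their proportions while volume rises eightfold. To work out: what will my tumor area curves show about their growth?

Let's draw a lumpy tumor, put a plane through its center and enlarge the whole thing without changing its proportions. If volume rises eightfold, every length doubles and the area in our plane rises fourfold. We haven't assumed a sphere. The lumps set the constant linking area to volume to the two-thirds power, and that constant cancels when we divide by the starting area.

Could our one slice nevertheless tell a story peculiar to itself? It could if the tumor drifted out of the plane, or if a lobe above or below it grew disproportionately. But we have supposed that the tumors stay centered and keep their proportions, which removes both routes. Irregularity can make absolute areas differ between rats of equal tumor volume without distorting the trend in any one rat.

We should also size up slice thickness and repositioning. For an illustrative radius of 2 mm, missing the center by half a millimeter reduces area by roughly 6%, and at a radius of 4 mm the loss is under 2%. Lumps and partial-volume effects may add some scatter, particularly early, but registration should keep the offset small. Errors of that size could put a kink between neighboring scans, but they cannot create or hide a fourfold rise.

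So our curves should faithfully show the tumors' growth, rising about fourfold from day 10 to day 21 as equivalent diameter doubles. That is an average area doubling time of 5.5 days, corresponding to a volume doubling time of about 3.7 days. If growth is exponential, the rates are about 0.13 per day for area and 0.19 per day for volume, and any substantial slowing will appear in both. The central slice is a reasonable basis for the fits, and we can recover relative volume by raising relative area to the power 1.5.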